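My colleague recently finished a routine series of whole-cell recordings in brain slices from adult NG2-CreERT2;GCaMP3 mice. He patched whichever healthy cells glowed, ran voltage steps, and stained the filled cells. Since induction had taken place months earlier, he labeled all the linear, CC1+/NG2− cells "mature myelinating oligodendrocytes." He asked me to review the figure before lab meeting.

Oligodendrocytes lose GCaMP3 brightness as they mature, so those visible enough to patch tend to be at earlier stages, even in adults. His criteria cannot exclude such cells, because premyelinating oligodendrocytes meet them too.

I recommended relabeling the group "differentiating (putatively premyelinating)" and mentioning fluorescence-guided selection in the legend. To claim myelination, he should stain for myelin basic protein and follow filled branches into positive sheaths through individual confocal planes. The loss of brightness rests on limited observations, but he can test it by looking for myelinating cells that emerge only with anti-GFP staining.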